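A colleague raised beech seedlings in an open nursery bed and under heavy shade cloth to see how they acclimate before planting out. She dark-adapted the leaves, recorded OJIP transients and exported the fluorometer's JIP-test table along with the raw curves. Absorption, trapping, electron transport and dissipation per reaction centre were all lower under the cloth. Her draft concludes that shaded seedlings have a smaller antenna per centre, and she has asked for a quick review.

The conclusion is premature, because the exported fluxes treat photosystem II units as independent. When units are connected, closed centres hand excitation to open neighbours. This flattens the initial slope and makes all four fluxes read low. Shade can increase connectivity enough to produce her whole pattern, or even conceal the opposite one.

She should return to each raw curve, read F50, F100 and F300 at 50, 100 and 300 µs, FJ at 2 ms and the maximum Fm, and calculate the curvature C, keeping F50 as the origin.

- VJ = (FJ − F50)/(Fm − F50)
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]

She should then multiply that curve's four fluxes by 1 + C, repeat her statistics and present both versions. Any shade effect that disappears or changes sign must be described as dependent on the connectivity model. The interpretation of curvature is still debated, so she should also check which version fits chlorophyll content and CO₂ gain per absorbed photon.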